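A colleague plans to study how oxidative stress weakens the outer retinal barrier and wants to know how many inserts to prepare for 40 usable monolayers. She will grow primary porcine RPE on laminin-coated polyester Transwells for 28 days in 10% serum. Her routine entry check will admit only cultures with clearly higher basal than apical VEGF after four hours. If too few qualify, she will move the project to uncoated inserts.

The entry check falls on day 28 on laminin, exactly where porcine RPE gives roughly flat, scattered VEGF ratios despite basolateral bestrophin-1 (BEST1). It would discard polarized monolayers, inflate her order and possibly push the project onto uncoated inserts for a poor reason.

She should admit cultures on transepithelial resistance and morphology, and verify membrane polarity in sister inserts. That means staining 10 µm cryosections for BEST1, imaging at 63× and dividing area-normalized basolateral intensity by area-normalized apical intensity. A quotient above one shows the expected enrichment. VEGF amounts can be reported alongside without determining entry.

Since she is studying barrier loss, she should keep laminin, at 20 µg/mL and 100 µL/cm², and halve the serum to 5% after the first three days. This gives approximately threefold higher resistance at day 28, though around a fifth of cultures fall short of confluence. Basolateral BEST1 cannot be assumed in 5%, so the sister inserts must share that medium. She should seed 50 inserts for roughly 40 confluent ones, plus extras for histology and other losses.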